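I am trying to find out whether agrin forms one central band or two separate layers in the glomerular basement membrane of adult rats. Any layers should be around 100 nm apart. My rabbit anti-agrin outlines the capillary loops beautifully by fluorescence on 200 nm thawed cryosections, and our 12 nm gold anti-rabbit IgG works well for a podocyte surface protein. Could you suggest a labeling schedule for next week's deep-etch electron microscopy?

Plan for three layers: your primary, unconjugated goat anti-rabbit IgG as a bridge, and 12 nm gold anti-goat IgG. Your present conjugate may leave too few particles to distinguish one band from two, probably because bulky gold penetrates cross-linked matrix poorly. Neither fluorescence nor a surface protein tests that access. The bridge may reach buried primaries and give the gold more numerous, more accessible binding sites.

Work at room temperature unless stated.

1. Refix the mounted sections in 4% paraformaldehyde for 20 minutes, wash, and quench with 50 mM glycine in PBS.
2. Block overnight at 4°C in 2% IgG-free BSA in PBS. Anti-goat gold would bind goat serum and can recognize bovine IgG.
3. Apply anti-agrin in blocking buffer overnight at 4°C, then give three 20-minute PBS washes.
4. Apply the bridge and repeat the washes. Two to three hours at your fluorescent secondary's concentration is a starting guess.
5. Apply the anti-goat gold at about 1:15 in blocking buffer for two hours.
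6. Give three 10-minute PBS washes and fix in 2% glutaraldehyde before deep-etch processing.

Titrate the bridge against no-primary and no-bridge sections, counting particles per micrometer of basement membrane. Keep the podocyte surface protein as a check that the new reagents work. Support for bridging is only qualitative, so also label one section with your anti-rabbit gold to see how much you gain.

The extra antibody can put a particle up to roughly 10–15 nm farther from its epitope. That is acceptable for layers 100 nm apart, although you could not trust it for positions 10–20 nm apart. If you have access to super-resolution fluorescence, check the pattern on identically prepared sections.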